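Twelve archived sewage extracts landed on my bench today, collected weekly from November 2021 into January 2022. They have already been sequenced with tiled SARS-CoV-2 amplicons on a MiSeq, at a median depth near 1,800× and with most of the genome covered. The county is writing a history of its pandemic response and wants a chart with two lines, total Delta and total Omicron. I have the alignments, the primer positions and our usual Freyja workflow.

Sewage reads come from many infected people, so each allele's frequency reflects the combined share of all genomes carrying it. Freyja explains those frequencies with one barcode per lineage, although real genomes have picked up further mutations. When only a few sites distinguish a parent from its child, those additions can push abundance toward the wrong one, and neither depth nor bootstrapping exposes the error. For that kind of split, I would fit haplotypes from a full mutation-annotated tree with WEPP and sum afterward.

The county, however, wants only Delta against Omicron. Dozens of mutations separate those groups, and a few extra changes will not make one resemble the other. Any abundance traded between neighboring Delta sublineages stays inside the Delta total, and the same goes for Omicron.

Barcodes are therefore suitable. I will trim primers, check coverage at the distinguishing sites, and run Freyja with a library covering that winter. Then I will add up each group, counting AY lineages under Delta and BA lineages under Omicron, and draw the chart.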